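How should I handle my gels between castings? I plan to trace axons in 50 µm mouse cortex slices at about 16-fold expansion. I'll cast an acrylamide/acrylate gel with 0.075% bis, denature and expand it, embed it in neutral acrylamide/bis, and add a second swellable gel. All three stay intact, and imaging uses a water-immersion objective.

Best answer: Most people worry about shrinkage in the ionic monomer, but your neutral gel takes care of that.

Look instead at running the same reaction repeatedly inside its own product. Reactive ends left by one round can join the next, connecting networks that were meant to be independent. Here, some bis reacts at only one end, leaving vinyl groups that washing can't remove. Bonds through them probably restrict swelling or make it uneven, which could cost you thin axons.

Use those groups up before new monomer arrives. Gently agitate the expanded first gel in 0.2% ammonium persulfate (APS) and 0.2% TEMED in pure water, without monomer, for 2.5 hours at 37 °C. Wash in water for 30 minutes at 37 °C and 30 at room temperature, so leftover initiator doesn't set the next solution early. Re-expand, cast the neutral gel, and repeat the treatment and washes, checking that any labels survive. The benefit varies with the recipe, so compare distortion against an adjacent untreated slice.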